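When somebody tells you that a fusion protein is functional, what have they actually shown? Put a fluorescent tag on a spindle motor in fission yeast, and the cells can grow and make spores quite normally. Watch the first meiotic division, however, and the spindles may be misshapen. That division possibly has less motor activity to spare.

Or take a light-driven ion pump, expressed in a frog egg cell. A tag directly on its end, even a small one, can wipe out the current, and fluorescence at the surface is no proof that it pumps. In both fields, a labelled protein can look healthy while failing at the task you care about.

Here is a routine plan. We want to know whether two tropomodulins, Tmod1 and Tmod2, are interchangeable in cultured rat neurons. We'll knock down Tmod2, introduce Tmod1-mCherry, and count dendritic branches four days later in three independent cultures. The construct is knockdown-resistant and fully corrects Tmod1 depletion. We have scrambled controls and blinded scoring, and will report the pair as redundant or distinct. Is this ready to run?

Notice that the verdict rests on one decorated protein, vouched for by another task. Extra material can take away some of a protein's capability without touching what that first task needs.

Correcting Tmod1 depletion is our normal yeast growth. Replacing Tmod2 might be our meiosis. If so, we'd call the proteins distinct, as wrongly as we'd call that pump dead. I can't tell you that this fusion will fail, but tagged ADF, another actin regulator, can mislead in just this way when replacing cofilin-1. Why remains uncertain.

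So the plan can support a yes, but not yet a no. Complete self-rescue by a fusion doesn't show that its failed cross-rescue reflects the native protein. Add untagged, resistant Tmod1 and Tmod2, with mCherry made separately, and don't settle for a smaller tag. Test both knockdowns, retain unrescued and control neurons, and compare expression by immunoblot. Call branching Tmod2-specific only if Tmod2 restores it and untagged Tmod1 doesn't, despite adequate expression and rescue of its own depletion.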